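Anyone studying fly nerves would assume that degenerating ones get shorter. From my reading, those on the flight muscles of ageing mutants often lengthen while losing synaptic proteins. The standard stain outlines membrane regardless, so the decline goes unseen.

I have also been reading about binding motifs grafted onto helical scaffolds. A scaffold can be impressively heat-stable and hardly bind, perhaps because its helices pack in the wrong arrangement. Melting temperature cannot pick the winner. In both fields, looking intact is easier than working.

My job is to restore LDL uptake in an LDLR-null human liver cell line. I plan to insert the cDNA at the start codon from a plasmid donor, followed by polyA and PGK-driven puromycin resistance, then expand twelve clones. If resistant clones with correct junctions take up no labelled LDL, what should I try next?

My selection asks for less than my experiment does, and such filters let failures through. Resistance is my membrane stain, and correct junctions are my stable fold. Neither shows that the LDLR promoter is producing anything. I could overcount repaired clones and spend months screening more.

In T cells, a similarly arranged SH2D1A donor can give abundant reporter and essentially no restored protein despite its polyA, possibly because the internal promoter interferes. Joining cDNA and reporter by 2A fixes that. Other loci tolerate two cassettes, so here it is only a suspicion. I will stain for LDLR against the parental wild-type line. If it is absent, I will drop PGK and test stop-free cDNA-P2A-GFP-polyA. If the layout was responsible, receptor staining should return and track GFP, and I can then retest uptake.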